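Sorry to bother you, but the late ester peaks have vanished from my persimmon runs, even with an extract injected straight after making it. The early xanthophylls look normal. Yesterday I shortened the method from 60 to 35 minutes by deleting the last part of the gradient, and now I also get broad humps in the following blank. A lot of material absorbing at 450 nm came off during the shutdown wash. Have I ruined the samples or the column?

Both are almost certainly fine. The section you deleted was the strong solvent that eluted the esters, so they now stay on the column, emerging as humps in the next run or in the shutdown wash.

- Wash with the original method's strongest solvent mixture for about 20 column volumes, or until the 450 nm baseline settles.
- Restore the 60-minute method, re-equilibrate, and run a blank, an extract and another blank. The esters should return. If humps persist, extend the final hold.
- Reinject anything run on the short method, since carryover could also affect the early peak areas. Keep those extracts dark in the freezer meanwhile, and redissolve them fully.

To save time later, steepen the gradient after the xanthophylls, keeping the final hold and re-equilibration.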